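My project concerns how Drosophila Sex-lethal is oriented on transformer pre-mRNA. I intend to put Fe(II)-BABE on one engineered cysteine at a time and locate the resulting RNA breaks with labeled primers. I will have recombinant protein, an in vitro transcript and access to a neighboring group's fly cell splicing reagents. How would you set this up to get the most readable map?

Try two mixtures in parallel, since defaulting to pure protein and RNA excludes a potentially useful condition. Keep one purified, and supplement the other with 9% fly nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Those amounts work for human PTB on FAS pre-mRNA in HeLa extract, where cuts are specific and, on limited evidence, clearer than in buffer.

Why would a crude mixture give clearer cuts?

The cause is unknown. Other RNA-binding proteins might reduce nonspecific binding, or the extract or its additives might quench stray radicals. No benefit is established for Sex-lethal or fly extract, so your comparison has to decide.

Match the RNA and conjugate concentrations, and prepare a mock-conjugated, cysteine-free control in each mixture. Scale lanes using invariant bands, then calculate each band's ratio to its own control. Verify that your variants are active and that binding mutations weaken the cuts. If the two patterns differ, do those mutant tests before choosing. Take extract forward if cuts are consistently more distinct in it, and otherwise map in buffer.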